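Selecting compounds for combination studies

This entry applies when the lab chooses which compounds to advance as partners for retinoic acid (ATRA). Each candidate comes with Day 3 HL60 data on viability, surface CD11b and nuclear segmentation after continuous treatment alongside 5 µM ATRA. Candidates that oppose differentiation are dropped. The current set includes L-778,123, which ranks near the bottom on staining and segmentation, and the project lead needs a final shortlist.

Differentiating HL60 cells can remain CD11b-dim and unsegmented under continuous L-778,123, so both scores can wrongly eliminate it.

1. Rank it by ITGAM, ITGB2 and JAML mRNA, which needs no surface delivery. ATRA-like induction, well above untreated and compound-only levels, indicates differentiation.
2. Remove both agents at 24 hours and test surface markers and respiratory burst on Day 3, because transcripts cannot establish function. Expect nuclei to stay round.
3. Drop it as a blocker only if viable cells also lack transcript induction.
4. Check other candidates that might disturb trafficking individually, because the evidence covers only this compound.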